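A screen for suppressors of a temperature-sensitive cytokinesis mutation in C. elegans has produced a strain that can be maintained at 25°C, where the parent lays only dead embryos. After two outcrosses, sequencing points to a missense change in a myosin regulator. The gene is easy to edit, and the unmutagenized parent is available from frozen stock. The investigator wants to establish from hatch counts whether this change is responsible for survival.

Recreate the change in the parent, and test it slightly below 25°C as well as at 25°C. The isolate may owe its survival partly to other variants that persisted through outcrossing. Without them, a real suppressor can improve cytokinesis yet leave nearly every embryo dead. Half a degree of cooling can expose that improvement, although no standard offset is established.

First lower the parent's temperature in 0.5°C steps until survivors appear. Commit to testing that temperature, 25°C and every step between, and report them all. Also revert the candidate in the isolate and introduce it into wild type. Run all strains together, including the parent and isolate, with identical shifts and a thermometer beside the plates.

For each mother, divide hatched embryos by embryos laid, and compare strains within each temperature. If the candidate alone reduces viability, judge the double mutant against the product of the single-mutant viabilities.

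Rescue confined to cooler plates indicates partial suppression, which independent lines should confirm. Reject the candidate only if reversion changes nothing and recreation fails even where the parent begins to survive.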